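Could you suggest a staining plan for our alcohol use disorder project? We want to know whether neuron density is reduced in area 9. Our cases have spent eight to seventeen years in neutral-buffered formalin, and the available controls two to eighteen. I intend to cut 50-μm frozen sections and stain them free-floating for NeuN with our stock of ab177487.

Begin with Abcam's mouse monoclonal ab104224 at 1:5,000 after citrate retrieval. It works in cortex fixed for two decades. Your rabbit antibody works at one year but fails from five, which could mimic alcohol-related cell death.

Experience varies among laboratories, so first run both on your oldest blocks and on briefly fixed cortex. Retain yours only if it labels abundant neurons in each and equals ab104224.

Storage also dims NeuN, Iba1 and Nissl and can raise GFAP, so select controls whose years in formalin match those of your cases.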